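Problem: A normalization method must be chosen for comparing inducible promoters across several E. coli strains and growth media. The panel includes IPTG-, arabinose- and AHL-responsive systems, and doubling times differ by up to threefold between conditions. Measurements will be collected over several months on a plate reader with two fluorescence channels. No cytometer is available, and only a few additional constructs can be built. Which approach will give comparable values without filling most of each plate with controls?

Use relative promoter units (RPU), calculated from synthesis rates, with one J23101 reference for each strain and medium on the plate. This takes just one new construct per backbone, with the same ribosome binding site and reporter as the test promoters.

- Read OD and fluorescence every ten minutes. After background subtraction, divide the fluorescence slope by mean OD during exponential growth, then by the reference value. Rates matter because slow growth alone makes a stable reporter accumulate.

- Group plates by strain and medium. Three reference wells, two nonfluorescent wells and two blanks then cover each condition.

- Test the reference once at zero and maximum inducer, and keep dose-matched controls only where it shifts through a general effect on the cells. Arabinose is the likeliest to need them, since some strains metabolize it. If your AHL system uses LuxR, normalize every dose to the reference without AHL, because LuxR plus AHL can specifically repress J23101 and inflate RPU.

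- Fix the gain, start from frozen stocks, and include a fluorescein standard in a couple of wells to track drift over the months.

J23101 itself varies with host and medium, so report growth rates and fluorescein-calibrated synthesis rates alongside RPU. These show whether a difference comes from the promoter or the reference.

A constitutive red reporter on each test plasmid (driven by a promoter that LuxR leaves alone, such as PlacIQ) is the better choice if copy number or well-to-well variation dominates. However, it means rebuilding every construct, and slow red maturation can bias ratios across a threefold range of growth rates.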